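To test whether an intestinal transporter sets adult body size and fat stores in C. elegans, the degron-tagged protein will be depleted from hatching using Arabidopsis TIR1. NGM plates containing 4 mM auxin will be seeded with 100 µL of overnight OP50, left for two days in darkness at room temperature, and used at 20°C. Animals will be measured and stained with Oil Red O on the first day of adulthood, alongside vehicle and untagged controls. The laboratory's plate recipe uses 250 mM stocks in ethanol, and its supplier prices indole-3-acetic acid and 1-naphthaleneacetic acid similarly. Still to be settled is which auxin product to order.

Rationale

Both indole-3-acetic acid and 1-naphthaleneacetic acid support degradation through Arabidopsis TIR1, and 4 mM is at the upper end of the working range for either. The intestine is readily exposed, so potency gives little basis for choosing. Indole-3-acetic acid is more sensitive to light, but two dark days followed by about three days of growth should leave ample compound. With prices similar, the remaining differences lie in what else reaches the plate.

Making 4 mM from a 250 mM stock takes 16 mL per liter, giving 1.6% ethanol, or roughly 270 mM. That is nearly 13 g/L in a medium containing only 2.5 g/L of peptone. Even if half evaporated, the animals would spend their whole development with a large additional carbon source. Worms convert ethanol to acetyl-CoA and then fatty acids, and chronic exposure on this scale can slow growth and alter lipid stores, which are the two outcomes being measured. Vehicle controls would match the exposure, but could not reveal whether ethanol was masking or exaggerating the loss of a nutrient transporter. Either free acid, prepared by the existing recipe, carries that risk.

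The potassium salt of naphthaleneacetic acid dissolves readily in water and removes the solvent altogether. Its counterion adds 4 mM potassium to the roughly 30 mM already supplied by the phosphate buffer, too small a change to be a likely influence on size or fat.

Millimolar auxin can also restrain OP50, a particular concern with the indole compound when lawns must grow on the treated agar. Less food could produce smaller, leaner adults. The planned untagged animals, grown with and without auxin, will expose that effect along with any direct action of the compound.

The order should therefore be for potassium 1-naphthaleneacetate, sold as K-NAA, prepared as a 250 mM aqueous stock with water as the vehicle control. How much ethanol would have distorted this particular phenotype is uncertain, but confidence in the purchase is high.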